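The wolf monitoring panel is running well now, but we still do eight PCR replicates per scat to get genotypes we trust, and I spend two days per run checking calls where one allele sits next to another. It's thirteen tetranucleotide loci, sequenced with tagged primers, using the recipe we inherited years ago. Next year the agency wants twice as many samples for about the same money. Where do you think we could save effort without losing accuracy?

Your biggest saving is probably in replicates. Run two per scat, drop hopeless samples, and add more only where needed to see each heterozygous allele twice and homozygotes three times. Clear matches to known wolves can stop early. Subsample your existing eight-replicate data first to check accuracy and savings.

The adjacent-allele checking sounds like stutter, which the inherited recipe may worsen. Compare your current enzyme with one or two others, including Phusion Hot Start II, on about twenty known extracts, some of them poor. Fidelity and processivity don't reliably predict slippage, so a premium enzyme could stutter more than yours. Include BSA for inhibitors, and score dropout as well as stutter.

Then automate calling with locus-specific stutter thresholds, or FDSTools, calibrated for the enzyme you choose, and review only flagged calls. Calling by full sequence also helps separate real alleles from stutter, even if you keep your enzyme.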